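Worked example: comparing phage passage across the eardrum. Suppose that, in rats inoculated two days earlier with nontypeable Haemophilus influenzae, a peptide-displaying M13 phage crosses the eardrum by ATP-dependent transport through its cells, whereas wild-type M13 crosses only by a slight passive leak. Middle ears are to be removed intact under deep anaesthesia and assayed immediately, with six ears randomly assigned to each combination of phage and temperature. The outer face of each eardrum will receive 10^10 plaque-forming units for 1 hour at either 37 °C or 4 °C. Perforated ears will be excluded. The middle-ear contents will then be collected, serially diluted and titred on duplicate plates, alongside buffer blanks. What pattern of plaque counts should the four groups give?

If this experiment misled me despite clean blanks and intact eardrums, where would I look? My first suspect would be the excision. Without a blood supply, the tissue might run out of ATP, making the warm peptide group resemble a passive leak, and none of the controls measures viability. But the eardrum is very thin, oxygen has only a short distance to diffuse, and the assay starts immediately and lasts an hour. Even allowing for inflammatory thickening, moist epithelium should stay active that long. Transport would have to fail almost completely to erase the contrast, and a modest change in rate is much likelier.

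I would next suspect microscopic leaks or carry-over during collection, since a tiny fraction of 10^10 phage is easily detected. These should affect both phages, though, so wild-type counts would reveal them. They would not systematically favour the warm peptide group.

Cooling also slows diffusion, but only by roughly twofold, whereas it nearly stops energy-dependent transport through cells. A large drop would therefore be distinguishable from the passive effect.

I expect the peptide phage at 37 °C to give by far the highest counts. At 4 °C it should fall to or near the wild-type level. Wild-type counts should be low at both temperatures, perhaps slightly lower in the cold, and the blanks should give no plaques. The absolute rate may differ from that in a living rat, but this pattern should hold.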